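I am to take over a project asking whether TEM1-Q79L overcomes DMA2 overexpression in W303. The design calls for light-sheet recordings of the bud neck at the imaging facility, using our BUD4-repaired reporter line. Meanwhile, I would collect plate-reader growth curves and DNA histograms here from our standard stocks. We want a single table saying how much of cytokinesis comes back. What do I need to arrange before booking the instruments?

First I need to ask whether every column of that table describes the same cells. As planned, it won't, because our standard stocks carry W303's bud4 truncation.

For this suppressor and this defect, that changes the answer. Septin loss and growth come back with either allele, but division by cytometry comes back fully only with the truncation. The light sheet will show most rings constricting, and I would be crediting those cells with another strain's separation. Growth curves won't warn me, since both backgrounds proliferate.

So I need a culture of the exact clone going to the facility, plus repaired wild-type and DMA2-only controls, and I'll verify BUD4 in each. I'll hold them in G1 in raffinose, give 1% galactose half an hour before release, and follow DNA content in raffinose plus galactose at 30 °C.

I expect the reporter line to fall short of a normal 1C return. That would be a valid partial rescue with intact Bud4, and digesting the walls of a spare aliquot will show whether the cells are just attached. I'll book the cytometer for those three repaired strains.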